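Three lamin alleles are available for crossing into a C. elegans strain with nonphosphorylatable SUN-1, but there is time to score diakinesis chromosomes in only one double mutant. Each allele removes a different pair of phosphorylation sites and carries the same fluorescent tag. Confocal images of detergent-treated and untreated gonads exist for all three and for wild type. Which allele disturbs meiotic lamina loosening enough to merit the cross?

Signal left after detergent reflects what resists removal. Because the remaining sites may suffice for removal, defective alleles can tie with wild type.

Untreated nuclei instead record where lamin resides. In an equatorial plane, mean intensity is background plus a brightness factor times local lamin, so Q = (rim − background)/(interior − background) cancels both nuisances. Meiotic entry moves lamin inward, hence each gonad's D = mean transition-zone Q/mean mitotic Q normally falls below 1. Failed movement pushes D toward 1.

Therefore, favor the allele whose D most clearly exceeds wild type's across gonads, even if it extracts normally. The cross will test whether chromosomes suffer.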